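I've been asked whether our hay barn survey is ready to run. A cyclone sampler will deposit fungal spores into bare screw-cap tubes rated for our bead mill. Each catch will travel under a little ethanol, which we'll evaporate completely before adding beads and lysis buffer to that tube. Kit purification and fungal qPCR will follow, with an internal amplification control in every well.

Inhibitors in barn dust are the obvious concern, but the internal control should flag them.

What makes me pause is extracting a dried residue. If a residue stands in for a discarded collector, whatever fails to come across goes uncounted. Spores soaked off adhesive film with ethanol can give no signal at all, which is why that film should itself be beaten. The cause is unknown, with spores left on the film, loss in transfer and dissolved glue all possible.

Do I have any of those opportunities? There is no film to throw out and no glue to dissolve. Nor is the residue moved, since the spores are broken open in the very tube that catches them. The collector is already part of the extraction.

I'll approve the plan unchanged: dry, add beads and buffer, beat and purify.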